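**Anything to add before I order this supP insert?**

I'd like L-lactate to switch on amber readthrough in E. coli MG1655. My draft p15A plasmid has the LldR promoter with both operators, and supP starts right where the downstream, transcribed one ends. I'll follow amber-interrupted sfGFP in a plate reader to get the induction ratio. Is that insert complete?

Add a hammerhead ribozyme. Attached straight to that operator, supP can be completely dead, so the fact that RNase P handles normal tRNA leaders is no assurance here. With a hammerhead in between, you do get lactate-inducible readthrough. Pasting in supP's own leader isn't a demonstrated fix and would need its own test.

Don't move either operator. Put the ribozyme after the second, give it a 5′ arm complementary to the first bases of supP, and set it to cleave right before the tRNA's first nucleotide. Order that version.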